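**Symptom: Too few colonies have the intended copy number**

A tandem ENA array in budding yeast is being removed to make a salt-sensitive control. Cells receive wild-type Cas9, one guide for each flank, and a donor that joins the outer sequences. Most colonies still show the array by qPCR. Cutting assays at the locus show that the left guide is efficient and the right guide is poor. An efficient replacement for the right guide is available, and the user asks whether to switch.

**Diagnosis:** Poor cutting on the right is the likely limitation. Deliberately keeping one guide weaker is useful when a nickase acts on both flanks to expand an array, because two strong nicks can underperform or fail. This experiment uses wild-type Cas9 to make double-strand breaks for a deletion, so efficient cutting at both ends is what you want.

**Remedy:** Switch to the efficient right guide and keep the left one. Check that the donor lacks both targets, repeat the transformation, and confirm removal by junction PCR and loss of the array's qPCR signal.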